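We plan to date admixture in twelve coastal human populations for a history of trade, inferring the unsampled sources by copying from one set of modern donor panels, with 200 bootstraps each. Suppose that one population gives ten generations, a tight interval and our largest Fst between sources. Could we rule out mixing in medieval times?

You would be vouching for an indirect measurement by the distance between things you never sampled. When proxies do the distinguishing, very different originals can still be confused if the proxies are equally like both.

Your proxies are the panels, which is probably why source Fst can be nearly unrelated to expected ancestry accuracy. Bootstrapping reuses those panels, so it won't expose their shortcomings. On limited evidence, poorly contrasted fits give dates that look precise but are much younger than other methods give, so you could wrongly dismiss medieval contact.

Before concluding anything, rank the twelve fits by Rst, a better though modest guide. With F as Fst and sources a and b, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels p. If this population ranks low, check whether one panel is nearest to both sources, and date the event by an independent method.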